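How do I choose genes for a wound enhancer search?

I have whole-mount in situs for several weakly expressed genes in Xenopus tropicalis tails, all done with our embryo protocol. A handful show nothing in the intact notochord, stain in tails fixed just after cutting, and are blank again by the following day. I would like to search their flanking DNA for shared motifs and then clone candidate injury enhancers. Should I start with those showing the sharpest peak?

First find out whether these genes respond to injury at all. Steady notochord expression can produce exactly that peak. Reagents barely enter the intact structure, get in easily at a cut, and are hindered again once epithelium covers the wound. Your motif search could end up finding ordinary notochord enhancers.

Rebuild the list using conditions chosen for healed tails.

Begin with a small pilot on day-old stumps. Proteinase K at 10 µg/mL and room temperature is a conventional first try. Vary concentration and temperature until you can see into the sealed notochord with your probe while the wound epithelium and blastema remain whole.

Then repeat the one- and two-day samples with three changes together: **15 minutes in proteinase K, 10 minutes per wash in PBS containing 0.2% Tween, and about 24 hours in BM Purple with levamisole.** An early blank is no reason to end the reaction. Rising colour in matched sense controls is, and an abundant transcript may also need less time.

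Keep new amputations as positive controls under your embryo protocol. Carry a few through the extended procedure too, accepting possible saturation.

To test induction directly, fix uninjured tadpoles and only then remove their tail tips. If the opened notochord stains with antisense and not sense, the transcript predates the injury. Sense probes alone would only have told you about background and trapping.

Before cloning, confirm each remaining change by probing sections of unstained tails, or with an existing reporter. Sections of your old whole mounts cannot recover missed signal. Quantitative RT-PCR adds a check on timing, but muscle and other stump tissues contribute to it.

The recipe rests on qualitative experience with a couple of related genes and is not known to equalize penetration. Choose candidates by independently confirmed induction, and leave peak darkness out of the ranking.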